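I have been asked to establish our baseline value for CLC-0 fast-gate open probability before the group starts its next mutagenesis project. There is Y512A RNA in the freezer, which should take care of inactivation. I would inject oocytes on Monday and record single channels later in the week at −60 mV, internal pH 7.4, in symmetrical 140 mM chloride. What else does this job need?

I can't rely on that mutation alone. Both pores still shut often in Y512A, and the shorter episodes look like fast gating, which could drag my baseline down. I suspect the slow gate, though I can't exclude another closed state in each pore.

C212S is cleaner, so I'll ask for it. Either way, I need a duration rule, and 50 ms is practical even if a few intruders slip underneath. I'll drop all longer zero-current events, total the remaining time with zero, one and two pores open, and use Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).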